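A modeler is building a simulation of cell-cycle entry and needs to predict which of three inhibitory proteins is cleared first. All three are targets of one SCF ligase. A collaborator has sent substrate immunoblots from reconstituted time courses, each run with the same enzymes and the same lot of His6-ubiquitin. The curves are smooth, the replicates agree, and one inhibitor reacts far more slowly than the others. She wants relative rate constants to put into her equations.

The natural first move is to fit each curve and divide by the fastest rate, expecting shared reagent effects to cancel. Following the rates into the model shows why they may not.

Suppose unmodified inhibitor i initially declines as dU/dt = −aᵢU with native ubiquitin. Its conversion, 1 − U(t)/U(0), then has initial slope aᵢ. With tagged ubiquitin, the slope becomes sᵢaᵢ. If ubiquitylation limits clearance, the simulated half-life is proportional to 1/(sᵢaᵢ), so it is wrong by a factor of 1/sᵢ.

Normalization removes this error only when all three share the same s. Yet a His6 tag can severely slow one substrate and have no effect on the next. The inhibitor predicted to linger could merely be the one sensitive to the tag, however precise its curve. Since the existing data contain only the product sᵢaᵢ, she needs new reactions.

First, her collaborator should pair equal concentrations of His6-tagged and untagged ubiquitin on the slow inhibitor and a fast one, holding the E2 and everything else constant. If just the slow one accelerates, the old ratios were distorted. If both accelerate alike, the tag or lot may be generally defective. If neither does, E2 choice, folding, ligase binding and priming modifications deserve examination.

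Next, all three should be measured with 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM E2, 50 nM neddylated ligase and 5 mM Mg-ATP at 30°C. Aliquots go into SDS sample buffer at 0, 2, 5, 15, 45 and 90 minutes, with separate series for Cdc34 and UbcH5b.

Finally, she should quantify unsaturated, unmodified bands, fit initial conversion slopes, subtract no-ligase slopes and normalize within each E2.

Too little is known about the tag effect to borrow a correction factor. Even the new constants describe purified proteins, so the predicted clearance order needs testing in cells.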